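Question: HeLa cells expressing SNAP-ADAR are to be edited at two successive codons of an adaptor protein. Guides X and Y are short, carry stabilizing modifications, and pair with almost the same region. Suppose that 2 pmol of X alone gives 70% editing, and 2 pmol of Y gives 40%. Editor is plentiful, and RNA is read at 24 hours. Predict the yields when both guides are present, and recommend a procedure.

Model answer: Two agents require the same binding site, but the measurement counts their accumulated products. Exclusion at any instant need not limit such a total, provided that each agent soon dissociates and its product remains.

Here the products are inosines, and the guides probably dissociate readily, since resistance to breakdown does not imply prolonged binding. Arguing that the yields must fall, because together they exceed 100%, would underestimate editing. One transcript can be edited by each guide in turn.

The best prediction is roughly 70% and 40%, held provisionally because direct evidence is sparse. The guides should therefore first be co-transfected, without staggering or a dual-site design. Mix 2 pmol of each in 150 µL for 50,000 cells, and calculate G/(A+G) at each site. Test the prediction against each guide combined with 2 pmol of a non-overlapping guide that also recruits the enzyme.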